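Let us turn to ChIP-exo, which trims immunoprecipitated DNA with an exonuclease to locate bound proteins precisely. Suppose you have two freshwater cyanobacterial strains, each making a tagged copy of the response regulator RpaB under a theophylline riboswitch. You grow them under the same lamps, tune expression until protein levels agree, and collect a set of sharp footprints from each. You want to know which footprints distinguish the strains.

Sharper footprints still depend on occupancy. Equally abundant regulators can differ roughly fivefold in phosphorylation, and shared footprints may vanish from either strain. So profile both at low theophylline and about four times more, and measure each phosphorylated fraction by Phos-tag. A footprint passing common thresholds in each strain, at either dose, is shared. With phosphorylation beside you, compare enrichment at each position, taking promoters and non-promoters separately. Counting footprints cannot tell you activity. Laboratories report mixed outcomes, so check your regulator by profiling a kinase-deficient derivative, if viable.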